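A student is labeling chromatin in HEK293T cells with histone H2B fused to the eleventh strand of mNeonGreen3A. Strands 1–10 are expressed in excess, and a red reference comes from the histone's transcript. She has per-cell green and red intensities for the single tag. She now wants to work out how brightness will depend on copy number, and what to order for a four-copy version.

Delete the final aspartate and two methionines from every repeat, then screen arrays whose repeats end in one or two added aspartates, with or without tyrosine at position 12.

To see why, let p(n) be the fraction of n strands complemented. With equally bright barrels, the median green-to-red ratio B(n) is proportional to n × p(n), so B(4)/B(1) = 4p(4)/p(1). Native repeats gain only about 1.3-fold, implying that each works a third as well, probably through hydrophobic self-association. Trimming removes sticky methionines, and aspartates may add repulsion. Since B(1) does not determine p(4), choose by measuring B(4) against the native array.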